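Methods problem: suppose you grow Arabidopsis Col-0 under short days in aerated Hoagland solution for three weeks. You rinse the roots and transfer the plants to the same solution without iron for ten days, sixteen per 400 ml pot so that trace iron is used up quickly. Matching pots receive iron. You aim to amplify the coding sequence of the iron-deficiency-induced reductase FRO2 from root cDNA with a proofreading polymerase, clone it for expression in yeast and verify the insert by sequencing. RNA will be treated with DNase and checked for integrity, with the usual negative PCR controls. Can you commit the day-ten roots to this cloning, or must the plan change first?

What I need from these roots is some intact, full-length FRO2 message. The coding sequence is a little over 2 kb, well within reach of ordinary reverse transcription and a proofreading polymerase, and Col-0 carries a functional copy.

My first concern is timing. FRO2 is induced within the first few days of iron withdrawal, so day ten may be past the peak. That would matter if I were measuring maximal induction, but the plants will still be deficient, and PCR needs little template. Even a severalfold decline would cost me only two or three cycles.

Could leftover iron prevent induction? Rinsing leaves some in the root apoplast, and the salts contribute traces, but sixteen growing plants will draw on that small supply for ten days. The crowding does leave only 25 ml per plant, so I should consider other shortages. Full-strength Hoagland contains about 15 mM nitrate, giving roughly 5 mg of nitrogen each, enough for around a gram of fresh tissue. Three-week-old short-day plants are small, and the solution is aerated. I expect chlorosis and slower growth, with living roots that yield usable RNA, and the integrity check would expose serious deterioration.

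That leaves cloning the wrong thing. Genomic DNA is dealt with by DNase and the negative controls, and its introns would give a larger product anyway. A related reductase such as FRO3, an incompletely spliced transcript or a polymerase error would all be evident when I sequence the insert. Differences between the iron-fed and starved pots could complicate a physiological comparison, but they cannot alter the coding sequence I recover.

I see little risk of these roots failing to supply the template, so I would commit them to the cloning as planned.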